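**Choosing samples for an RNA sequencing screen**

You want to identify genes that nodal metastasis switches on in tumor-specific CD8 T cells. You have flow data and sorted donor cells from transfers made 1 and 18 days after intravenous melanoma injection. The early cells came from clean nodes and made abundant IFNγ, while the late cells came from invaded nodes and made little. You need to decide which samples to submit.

Add a reference group with established lung nodules and tumor-free nodes before you sequence anything. The strong day 1 response is probably a by-product of injecting cells, many of which die. Using it as the reference would attribute the loss of that stimulus to metastasis and send you after the wrong genes.

Transfer naive cells about a week after seeding, and include a stable, noninvasive line. Verify clean nodes at transfer and harvest with tumor-transcript qPCR, calibrated against unchallenged and tumor-spiked nodes. For every group, measure CD69 at 24 hours, then measure restimulated IFNγ and sort cells from parallel mice at five days.

Expect the new groups to recognize antigen yet produce few effectors, since differentiation can stall without invasion or tumor progression. Compare invaded nodes with these groups to nominate metastasis-associated genes, bearing in mind that tumor age and burden still differ. Keep day 1 as a positive control.

Not every laboratory sees this pattern, so confirm it by flow cytometry before paying for libraries.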